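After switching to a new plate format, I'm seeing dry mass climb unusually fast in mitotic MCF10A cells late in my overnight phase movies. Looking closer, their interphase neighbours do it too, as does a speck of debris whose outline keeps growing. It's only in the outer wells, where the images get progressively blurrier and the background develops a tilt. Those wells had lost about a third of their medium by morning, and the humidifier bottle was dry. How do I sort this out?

Evaporation is almost certainly corrupting the measurement, since debris can't grow. As the liquid level falls, the changing meniscus tilts the background and degrades the focus, so outlines expand and collect spurious phase. Losing a third of the medium also raises osmolality by about 50%, so exclude the affected wells rather than trying to correct them.

For the next run, I'd make these changes together:

- Refill the humidifier with sterile water, check that it lasts the night, and keep gas flow at the low end of the recommended range.
- Fill the outer wells and any moat with sterile water or PBS, and put cells only in the inner wells.
- Use a volume near the top of the plate's working range, with a well-fitting lid, and image near the well centres, where the meniscus is flattest.
- Let the plate equilibrate on the stage for 30 to 60 minutes, then use hardware autofocus if you have it, with the offset reset for the new plate bottom.

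Test this overnight with fixed cells in a few wells, weighing the plate before and after. Aim for less than about 5% liquid loss and an apparent dry mass that stays flat to within a percent or two. If the volume holds but images still blur, refocus by hand. A sharp image and restored mass point to thermal drift or plate flexing, so check the clamping and autofocus. Also look for condensation on the lid, which a heated lid will cure. If evaporation persists, overlay with culture-grade mineral oil, unless you're using lipophilic drugs, or return to the old plates.

You can probably keep the inner wells and the early outer-well frames. Fit and subtract the background in each frame using cell-free areas, then plot debris mass and area over time and cut each movie before they begin to drift. Check that interphase growth in what remains matches your old plates.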